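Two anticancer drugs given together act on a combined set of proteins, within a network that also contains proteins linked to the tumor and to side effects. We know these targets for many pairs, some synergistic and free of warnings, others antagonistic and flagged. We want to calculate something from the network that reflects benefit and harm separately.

Shortest paths measure how easily targets reach a set, and targets can reach many sets easily. Indeed, synergistic, unflagged pairs tend to lie nearer both disease and toxicity genes, so proximity does not imply harm. Measuring preference requires sharing out a fixed signal. Hence iterate p ← 0.5Wp + 0.5p₀, with normalized adjacency W and p₀ uniform over targets. Rank non-targets at convergence, keep those above the elbow, and test each set's enrichment. Disease enrichment then tends to mark synergistic pairs, and general or liver toxicity enrichment adverse pairs, although cardiotoxicity and neurotoxicity can stay reversed.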